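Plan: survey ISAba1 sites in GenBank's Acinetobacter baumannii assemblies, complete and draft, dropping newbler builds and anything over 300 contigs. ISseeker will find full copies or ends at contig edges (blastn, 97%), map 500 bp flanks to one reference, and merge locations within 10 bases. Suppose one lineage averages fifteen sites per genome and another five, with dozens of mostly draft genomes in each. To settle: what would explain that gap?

Most of these genomes are drafts, and short-read assemblies usually break at ISAba1 because its roughly 1.2 kb copies are nearly identical. A search for intact elements would therefore undercount badly. However, each break normally leaves a piece of the element attached to unique flanking DNA, and ISseeker searches for exactly those contig ends. Either flank can identify a site, and merging within 10 bases joins the two sides across the 9 bp target duplication. Some sites in repeats or on tiny contigs will be lost, but to turn fifteen into five, one lineage would have to lose two thirds of its sites while the other lost almost none. That is implausible with both mostly draft and the worst assemblies excluded.

The gap is best explained by a real difference in ISAba1 accumulation, through earlier acquisition or more transposition in one lineage, with insertions then inherited clonally. Site sharing will show the history. Positions common to most members indicate ancestral insertions, while many strain-specific positions indicate recent or continuing expansion.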